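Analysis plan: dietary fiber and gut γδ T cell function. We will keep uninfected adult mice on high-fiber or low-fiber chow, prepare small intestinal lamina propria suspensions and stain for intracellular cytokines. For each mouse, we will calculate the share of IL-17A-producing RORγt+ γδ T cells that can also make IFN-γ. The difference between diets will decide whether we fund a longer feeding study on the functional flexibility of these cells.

Most people would start with PMA/ionomycin alone. These cells make negligible IFN-γ with that stimulus, or with anti-CD3 alone, so both diets would score near zero even if their capacities differed. They produce IFN-γ when IL-23 comes first. IL-12 at 20 ng/ml reveals fewer producers, and its shortfall lies mainly in the double producers that form our numerator.

Every suspension will therefore receive IL-23 at 40 ng/ml for 3 hours, followed by PMA (50 ng/ml), ionomycin (750 ng/ml) and monensin (GolgiStop, 1 μl/ml) for another 3.5 hours. We will gate live single CD45+CD3+TCRγδ+RORγt+ cells lacking CD4, CD8, CD19 and TCRβ, then calculate:

Score = IFN-γ+IL-17A+ cells / all IL-17A+ cells.

Because IL-23 also raises IL-17A, we will describe the score as capacity under this stimulus and report both counts as percentages of the gate. Each mouse is one replicate. The funding decision will rest on the difference between diets in IL-23-primed scores, with its confidence interval.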